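Dear student,

Why would bacteria engineered to turn acetate into butanediol make almost as much when the acetate is left out? It happens when yeast extract is included to help them grow, because they make the product from that too. Any ingredient can look unimportant if the culture already holds something that does its job. That brings me to your plan.

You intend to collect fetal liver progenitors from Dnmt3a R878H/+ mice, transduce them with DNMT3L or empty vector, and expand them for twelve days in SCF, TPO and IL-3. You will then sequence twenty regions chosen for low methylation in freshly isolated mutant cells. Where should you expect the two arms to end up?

Your cells bring their own yeast extract, in the form of remaining DNMT3A activity. I suspect both arms will rise, making DNMT3L's advantage look disappointingly small. The microbiologist can drop the extract, but you must keep the enzyme, because DNMT3L works through it.

Marrow cells of this genotype partly remethylate in two weeks on empty vector, probably because cytokines keep DNMT3A high, while Dnmt3a-null cells hardly budge. Your tissue, medium and timing differ, so check first. Sequence fresh cells and twelve-day empty-vector cultures from the same livers. Take the distance from those cultures to wild type as your largest likely effect, and calculate the number of embryos from that.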